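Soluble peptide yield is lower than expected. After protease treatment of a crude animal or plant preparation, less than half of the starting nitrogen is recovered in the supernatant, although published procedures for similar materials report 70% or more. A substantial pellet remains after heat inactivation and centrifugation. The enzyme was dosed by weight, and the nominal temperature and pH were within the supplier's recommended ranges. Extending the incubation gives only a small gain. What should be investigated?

Most likely the protein is inaccessible, because it is aggregated by earlier heating or enclosed in fibre, fat or connective tissue. Mill finer, defat if necessary and dilute to about 5% protein. Plant material often benefits from a carbohydrase or alkaline pretreatment, and collagen-rich tissue from precooking.

Check the recovery calculation first, though. A bulky pellet traps much peptide solution, so wash it twice and measure nitrogen in the supernatant, washes and residue. If the washes close the gap, add washing to the procedure. Also check whether the published figures included washes or started from an isolate.

Next, suspect the actual reaction conditions. Unbuffered digests at neutral or alkaline pH acidify quickly, so measure pH and temperature in the slurry and hold them. Weight says little about activity, so assay the enzyme on casein. Raw legumes may also need heating to inactivate inhibitors.

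To distinguish these, split a stalled, unheated digest into an untreated control, a pH-corrected portion and a pH-corrected portion with fresh enzyme. A response to either treatment identifies the limitation, while no response points to the substrate. Also centrifuge samples before and after inactivation, since heat or a pH near 4 to 5 can precipitate partly digested protein. If so, separate before heating or adjust the pH.

If yield remains low, try a broader protease such as Alcalase, or redigest the washed pellet. Salts or other small solutes may also be limiting hydrolysis, which you can check by digesting dialysed and untreated starting material at the same remeasured protein concentration and enzyme dose.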